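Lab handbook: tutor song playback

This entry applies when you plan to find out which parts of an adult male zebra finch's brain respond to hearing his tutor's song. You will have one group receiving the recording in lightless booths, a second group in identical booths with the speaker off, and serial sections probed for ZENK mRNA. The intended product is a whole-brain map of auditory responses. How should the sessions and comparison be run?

ZENK reports what a bird does as well as what it hears. Song can prompt hopping in darkness, and hopping induces ZENK next to the song nuclei, so a plain group difference can mislabel that tissue.

1. Film about eight birds in matched 30-minute silent and playback periods, and count movements blind, because reactions may vary between setups. If song changes movement and a fraction p remain still, budget n/p birds to keep n.

2. Settle birds in darkness for 2–3 hours of their waking day, so earlier expression fades. Then give 30 minutes of song or silence, lights off.

3. Record both groups under infrared and score them before viewing sections, so staining cannot sway you. Use one stillness cutoff of your own, as none is established.

4. Compare awake, still listeners with still controls, since they retain auditory induction without most movement signal. This may favor less responsive birds.

5. Analyze movers separately. Leave regions raised only in them off the auditory map, and test those with a movement-only group.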